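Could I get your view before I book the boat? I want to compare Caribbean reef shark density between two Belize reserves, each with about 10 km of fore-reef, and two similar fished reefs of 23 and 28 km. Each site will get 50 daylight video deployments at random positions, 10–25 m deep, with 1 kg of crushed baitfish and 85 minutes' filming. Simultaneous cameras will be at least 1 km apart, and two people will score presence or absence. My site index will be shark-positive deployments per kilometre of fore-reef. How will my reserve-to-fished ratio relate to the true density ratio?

Think of what a shark encounters: a bait plume drifts past, and it has up to 85 minutes to follow it into view. The chance of a positive drop depends on how many sharks are nearby, regardless of how far the reef continues. Fifty drops cover more of a small reserve, but that doesn't itself raise the chance per drop. A shark could swim between cameras 1 km apart, although occasional repeat visits mainly reduce independence.

The trouble comes when you divide by reef length. Positives out of 50 already reflect local density, so dividing again penalises long reefs. With identical densities and 10 positives everywhere, the reserves would score 1.0 per kilometre and the fished reefs 0.43 and 0.36, creating a reserve effect from nothing.

Presence scoring also saturates, because a second shark adds nothing to a positive drop. That compresses real differences, but modestly at low sighting rates: roughly, 30% versus 10% positive corresponds to a 3.4-fold difference in encounter rate. You couldn't rely on it to cancel the length error.

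Your ratio will therefore be inflated about 2.5-fold (2.3 against the shorter fished reef and 2.8 against the longer), somewhat less relative to true density if reserve detections are frequent. Keep the field plan and book the boat, but use the proportion of positive deployments, p, with no division by length. Comparing −ln(1 − p) gives an approximate correction for saturation, assuming similar detectability across sites.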